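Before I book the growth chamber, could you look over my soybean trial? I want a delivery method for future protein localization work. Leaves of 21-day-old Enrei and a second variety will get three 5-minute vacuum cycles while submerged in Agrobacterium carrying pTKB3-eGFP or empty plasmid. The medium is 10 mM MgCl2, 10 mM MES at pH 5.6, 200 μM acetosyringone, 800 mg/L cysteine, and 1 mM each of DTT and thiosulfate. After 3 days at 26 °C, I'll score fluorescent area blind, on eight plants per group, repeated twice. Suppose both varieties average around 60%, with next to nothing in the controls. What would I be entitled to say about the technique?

You could say that this vacuum protocol, in this medium, reproducibly gives transient eGFP expression over about 60% of the leaf area in both varieties at three days. That would make it a sensible delivery method for your localization work.

I did pause over all those additives. Could the medium be doing the job, with the vacuum getting undeserved credit? For that to happen, bacteria would have to reach most of the leaf interior during roughly fifteen minutes of soaking. Soybean leaves are hairy and water-repellent, and their internal spaces are full of air. Acetosyringone induces the virulence genes, and the sulfur compounds limit browning and defensive oxidation, but none of them pulls liquid into those spaces, and you have no surfactant or wounding step. I would expect soaking alone to give scattered spots at most. The additives may well help once the bacteria are inside, but they are part of the method you will be using anyway, so you don't need to separate their contribution to make this decision.

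The nearly dark empty-plasmid leaves would also tell me that the area you scored isn't fluorescence from damage or from the medium. Blind scoring, eight plants per group and repeat runs are a sound basis for the estimate, and a second variety shows that success isn't peculiar to Enrei. I'd book the chamber and run it as written.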